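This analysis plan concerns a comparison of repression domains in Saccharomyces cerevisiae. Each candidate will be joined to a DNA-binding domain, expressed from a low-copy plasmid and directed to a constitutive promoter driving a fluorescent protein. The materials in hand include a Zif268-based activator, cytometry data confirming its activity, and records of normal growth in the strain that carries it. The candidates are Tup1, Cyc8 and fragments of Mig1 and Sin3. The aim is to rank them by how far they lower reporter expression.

**Choice of scaffold.** All candidates will be compared on TetR. The activator's growth records cannot justify reusing Zif268, because Zif268 joined to Tup1 or the Sin3 C-terminus can prevent usable colonies from forming, even at moderate expression from a centromeric plasmid. Reuse could therefore remove the strongest candidates from the ranking before any fluorescence was read. On TetR, these domains permit ordinary growth.

**Rationale.** Chance occurrences of a binding site number about 2G/4^L, where G is genome size and L is site length. This predicts around 90 for a nine-base site in yeast, before allowing for base composition or mismatches, and essentially none for the 19-base tet operator. Repression of an essential gene near a chance site is the probable source of harm.

**Procedure.**

1. Each construct will consist of TetR, a linker bearing an SV40 nuclear localisation signal, and the candidate domain, driven by the HAC1 promoter. The Mig1 fragment will comprise residues 123–504.
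2. The reporter will use a TEF1 promoter with four inserted tet operators.
3. Constructs and an empty vector will be transformed into the final strain background. Measurements will be scheduled once colonies are pickable, normally within three days. Failure to grow will be reported as an outcome in its own right.
4. Fold repression will be the signal from the modified reporter without repressor divided by its signal with repressor, each corrected for autofluorescence. The unmodified promoter is unsuitable as a baseline because operators can alter its output.
5. Single-cell distributions will accompany every ratio. A small bright minority may reflect plasmid loss, while a substantial split will be reported as incomplete control.
6. Parallel cultures will receive 50 µM tetracycline, which should restore expression in all cells.

**Limits.** Support for the growth concern is qualitative and narrow, and the off-target sites have not been mapped. It does not rule out longer zinc-finger arrays or other binding domains. Any zinc-finger construct added later will be plated beside its TetR counterpart first.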